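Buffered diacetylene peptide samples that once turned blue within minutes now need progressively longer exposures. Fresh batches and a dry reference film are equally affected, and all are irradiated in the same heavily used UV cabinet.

The cabinet's UV output is almost certainly falling, since the dry film rules out the buffer and fresh batches rule out sample ageing. Germicidal tubes keep glowing as their 254 nm output fades.

1. Measure irradiance at the sample position after warm-up, or expose a piece of the reference film under another 254 nm lamp. Rapid bluing there confirms the cabinet is responsible.
2. Unplug it and clean the cool tubes, reflector and any sensor with alcohol. Check any filter, as these also lose transmission with age.
3. If output stays low, replace all the tubes together. If that fails, have the ballast and sensor checked.

Afterward, redo a short exposure series, because your lengthened times could now drive samples red. A monthly reference film check will catch the next decline early.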